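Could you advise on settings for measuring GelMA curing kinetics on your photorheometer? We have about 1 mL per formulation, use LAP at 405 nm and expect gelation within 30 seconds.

I'd run a fast oscillatory time sweep at 1% strain, 5 Hz and 37 °C, with about 5 mW/cm² of light. These settings should suit most photorheometers.

1. Use a 20 mm parallel plate over quartz with a 0.3 mm gap. That takes about 95 µL, so loading 110 µL gives you triplicates with plenty spare.
2. Load warm under dim or amber light, fit a solvent trap, and equilibrate for 2 minutes. Cooling adds physical gelation, which confounds the kinetics.
3. Measure the 405 nm intensity at the sample surface, and hold LAP constant unless it's your variable. A typical level is 0.1 to 0.25% w/v.
4. Record 30 to 60 seconds in the dark, then trigger the lamp from the software and expose for 3 to 5 minutes, or until G′ plateaus.
5. Collect at least two points per second, with automatic averaging minimized. If inertia dominates the liquid signal, drop to 1 or 2 Hz and accept coarser timing.
6. Hold normal force near zero after gelation, if available, to accommodate shrinkage.

Report gel time, time to half the plateau, and final G′. The baseline is often too noisy for a clean G′ and G″ crossover, in which case use a fixed G′ threshold. If gelation takes under 5 seconds, lower the intensity. Finish one run with a strain sweep to confirm linearity.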